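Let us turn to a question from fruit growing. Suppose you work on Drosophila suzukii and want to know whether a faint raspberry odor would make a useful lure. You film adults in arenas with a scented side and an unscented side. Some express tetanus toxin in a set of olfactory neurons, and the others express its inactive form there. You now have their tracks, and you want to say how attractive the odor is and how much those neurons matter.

A hasty report would present the inactive-toxin score as normal attraction, and it could sell a good lure short. "Inactive" tells you that the protein cannot cleave synaptobrevin. The animal making it may still be impaired. In melanogaster larvae, such animals can land between non-expressing controls and silenced ones. Indirect toxicity is suspected but unproven, and you will have to check whether your species behaves likewise.

So your most important move is to add flies that express neither toxin. Give them the active toxin transgene and the driver's empty landing site, in the same genetic background.

First, use those flies to build a dose-response curve and pick your dose. Attraction may peak at low doses, and very high ones can make neutral compounds attractive.

Second, run all three groups together, with driver-only flies to reveal any effect of GAL4.

Third, subtract unscented time from scented time and divide by total time. Each arena is one replicate. Write B for the baseline mean, I for inactive toxin and T for active toxin.

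Fourth, put Tukey confidence intervals on every difference. B − T is everything lost. B − I is what is lost without cleavage. I − T is what synaptic block adds, provided expression is comparable.

Now read the pattern. If B and I are close, with a narrow interval on their difference, and both exceed T, silencing explains the deficit. Mere nonsignificance will not do. If I sits in the middle, silencing contributes, but some loss may be nonspecific. If I is about as low as T, you cannot assign the loss to silencing.

Finally, when I is low, test the inactive transgene without the driver for insertion, leak or background effects, and corroborate with another silencer. Recheck B − I whenever the driver, odor or dose changes. In every case, the number you report as normal attraction is B.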